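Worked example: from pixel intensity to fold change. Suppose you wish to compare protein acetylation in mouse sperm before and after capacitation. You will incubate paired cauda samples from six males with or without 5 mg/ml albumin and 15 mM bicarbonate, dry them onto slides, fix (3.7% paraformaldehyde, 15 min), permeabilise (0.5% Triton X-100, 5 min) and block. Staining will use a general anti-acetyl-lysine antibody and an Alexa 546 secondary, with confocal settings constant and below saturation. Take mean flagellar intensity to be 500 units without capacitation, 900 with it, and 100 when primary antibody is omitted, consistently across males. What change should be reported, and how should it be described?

The 100 units seen without primary antibody represent autofluorescence, detector offset and secondary binding, so they come off both readings, leaving 400 and 800. What matters next is whether anything besides acetylation could supply the extra 400 units.

Albumin is present in only one arm, and it could dry onto the slide or change antibody access by extracting cholesterol. Ordinary albumin carries little acetyl-lysine, however, unlike the deliberately acetylated grade sold for molecular biology, and a residue would coat the surrounding glass as well as the tails. Drying followed by 0.5% Triton disrupts membranes far more than cholesterol loss does, so a twofold difference in access is unlikely. Paraformaldehyde reacts with free lysine amines but neither creates nor removes acetyl groups, and fixation and blocking are the same in both arms. Bicarbonate in properly buffered medium acts through the signalling you intend to trigger, and it is gone before you image a dye that is largely insensitive to pH.

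The flagellum is also rich in acetylated α-tubulin, which could contribute much of the signal. For it to be the sole source, a general antibody would have to miss the many other acetylated proteins in the tail, including mitochondrial and glycolytic enzymes. Even then, the increase would still be protein acetylation. Tubulin's share matters only if you claim that many proteins change, or name particular ones, which would need a blot or mass spectrometry. A large constant tubulin contribution would simply mean that the responding proteins rose by more than the overall figure.

Report (900 − 100)/(500 − 100) = 2.0-fold, a 100% increase, rather than the uncorrected 1.8-fold. Calculate the ratio for each male and summarise the six pairs. A suitable description is: "Background-corrected flagellar acetyl-lysine immunofluorescence doubled under capacitating conditions, indicating increased overall lysine acetylation in the flagellum."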